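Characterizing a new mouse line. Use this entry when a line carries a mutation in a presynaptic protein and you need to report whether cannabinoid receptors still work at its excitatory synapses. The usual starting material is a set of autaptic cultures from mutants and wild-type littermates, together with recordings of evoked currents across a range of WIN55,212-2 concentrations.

1. Treat a normal WIN curve as inconclusive. Its EC50 and maximum can persist while endocannabinoid signaling nearly disappears, probably because WIN needs few receptors.
2. Compare genotypes with 0.1–10 µM 2-AG, which tests the natural agonist while bypassing synthesis.
3. Test 0.01–1 µM THC, since partial agonists expose losses sooner. Stimulate at 0.1 Hz, as faster rates weaken their effect.
4. Report impaired CB1 function if both responses weaken, since WIN cannot overrule them.
5. Confirm with another litter, because labs disagree on how widely this holds.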